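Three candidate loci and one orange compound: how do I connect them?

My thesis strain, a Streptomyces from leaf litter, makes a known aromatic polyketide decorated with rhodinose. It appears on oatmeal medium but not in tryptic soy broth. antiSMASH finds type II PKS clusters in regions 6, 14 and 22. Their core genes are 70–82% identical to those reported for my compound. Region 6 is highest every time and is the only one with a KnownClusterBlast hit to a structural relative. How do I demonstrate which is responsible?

Keep all three in play. At these identities, core genes tell you about family history more than finished products. The right region can be behind on each gene and have hits only to quite different compounds.

First, list the enzymes needed to make and attach rhodinose. Take characterized proteins, such as those from the urdamycin pathway, and search your entire genome with tblastn. You want an intact set located together, including a glycosyltransferase.

Second, and most importantly, see whether that set shares a region with a ketosynthase, chain length factor and acyl carrier protein. If region 22 has all of this, for example, your working model is that it makes the complete compound. Retaining region 6 as a backbone supplier would add a partner on the strength of scores alone. Reserve cooperation for a missing function or an experimental result that requires it. If candidates share the sugar genes, the question stays open.

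Third, measure expression of all three regions on oatmeal and in broth, by RT-qPCR or proteomics. To wake silent regions, overexpress SARP activators and compare with empty vector across several media.

Fourth, delete the ketosynthase or chain length factor in the region whose expression follows the compound. Production should stop, then resume when you supply the gene again.

Fifth, transfer the full region to another host and grow it with and without an activator to test whether it suffices. Getting nothing does not prove that another region is needed.

Throughout, watch for N-acetylcysteine adducts derived from mycothiol, which add 163.03 Da, or 161.01 Da once oxidized. Their genes need not be in the cluster, so omit them from your enzyme list.

This strategy rests on little evidence, and outcomes elsewhere have been uneven. Check the assignment with your own mutant and its complementation before stating it in your thesis.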